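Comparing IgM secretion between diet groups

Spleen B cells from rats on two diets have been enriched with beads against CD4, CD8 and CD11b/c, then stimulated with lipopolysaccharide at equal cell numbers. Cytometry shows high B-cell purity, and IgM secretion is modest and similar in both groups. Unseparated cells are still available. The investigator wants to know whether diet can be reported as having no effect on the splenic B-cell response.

Repeat the enrichment without anti-CD4 before drawing that conclusion. Deplete with anti-CD3 or anti-TCRαβ, together with anti-CD11b/c.

Rats differ from mice in having CD4 on most marginal zone B cells, with nearly half reaching about T-cell intensity. The original beads may have removed half or more of this rapidly responding subset while sparing follicular cells. A dietary effect on the missing cells could go undetected, however pure the cultures were.

1. Stain unseparated cells from both groups with each depletion antibody. Examine IgM-high, IgD-low marginal zone cells separately from follicular cells, and reject reagents that bind either.
2. If the CD4 signal seems doubtful, confirm it with a second clone and a CD45RA-positive, HIS57-bright gate, excluding CD11b/c-positive and OX-62-positive events.
3. Divide each subset's absolute count after enrichment by its count beforehand. Much poorer marginal zone recovery indicates selective removal. This check matters because the expected loss rests on staining evidence alone.
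4. Once the subsets are recovered at similar rates, repeat the stimulation and compare diets, reporting subset composition alongside IgM.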